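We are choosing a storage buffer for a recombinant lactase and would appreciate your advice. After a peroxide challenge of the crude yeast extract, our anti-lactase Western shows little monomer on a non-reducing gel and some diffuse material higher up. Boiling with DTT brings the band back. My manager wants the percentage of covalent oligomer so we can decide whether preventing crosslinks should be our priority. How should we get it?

Hold that decision until you have located the missing enzyme. It may largely be monomer carrying a reversible modification that defeats your antibody. Boiling with DTT would reverse both that and crosslinking, so band loss could badly exaggerate the oligomer. Use a diagonal gel, which records size before reduction.

1. Cap free thiols in challenged and unchallenged extracts with NEM. Compare reduced aliquots with and without NEM, since it can itself weaken antibody binding.
2. Spike in ladder and separate slowly without reductant.
3. Remove each whole lane and heat it for 15 minutes at 65 °C in 500 mM DTT. Vary the concentration to confirm that recovery has leveled off.
4. Place the strip along the top of another gel, cover with reducing buffer, run and blot.
5. From unsaturated images, calculate percent oligomer as 100 × C/(C + D). Here D is monomer on the ladder's diagonal, and C totals the monomer released from larger forms.

A dominant D means most detectable lactase was never crosslinked. Treat the percentage as rough, because very large oligomers may be excluded from the gel.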